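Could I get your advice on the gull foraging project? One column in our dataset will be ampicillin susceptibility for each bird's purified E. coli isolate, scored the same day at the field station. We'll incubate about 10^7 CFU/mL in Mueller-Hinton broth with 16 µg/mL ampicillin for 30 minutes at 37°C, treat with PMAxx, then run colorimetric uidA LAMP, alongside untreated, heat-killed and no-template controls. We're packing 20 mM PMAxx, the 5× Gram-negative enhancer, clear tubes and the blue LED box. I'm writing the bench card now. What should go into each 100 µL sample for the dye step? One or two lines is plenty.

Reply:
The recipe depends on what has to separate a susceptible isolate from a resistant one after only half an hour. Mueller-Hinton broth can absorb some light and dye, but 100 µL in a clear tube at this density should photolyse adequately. The enhancer is less straightforward, because it helps dye cross the envelope. Would a resistant cell still exclude dye after half an hour in ampicillin? It may survive with a stressed wall, and neither your untreated nor your heat-killed control represents that state. The answer can't be worked out from principles. Experiments on very few strains have found that enhancer after ampicillin can silence resistant E. coli, making them look susceptible, whereas PMAxx alone tends to separate the two.

For the card, write: "To 100 µL of sample, add 1 µL of 2.5 mM PMAxx (stock diluted eightfold in water, about 25 µM final), with no enhancer. Keep dark for 10 minutes, then illuminate for 10 minutes on ice."

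Include known resistant and susceptible strains, both exposed to ampicillin, in each run, and score the run as indeterminate if either reads wrongly.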